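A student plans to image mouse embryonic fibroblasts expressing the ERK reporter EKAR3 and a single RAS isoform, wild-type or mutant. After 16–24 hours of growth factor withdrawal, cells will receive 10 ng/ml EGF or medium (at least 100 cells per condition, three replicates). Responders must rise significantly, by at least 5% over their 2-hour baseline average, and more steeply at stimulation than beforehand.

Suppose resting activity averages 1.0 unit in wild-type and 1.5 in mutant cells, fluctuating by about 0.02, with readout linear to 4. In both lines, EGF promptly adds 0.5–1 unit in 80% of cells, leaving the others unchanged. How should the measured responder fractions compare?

Let's put the threshold next to the signal for each line. A 5% rise means 0.05 unit in wild-type cells and 0.075 in mutants, so we are asking more of the mutants. Could that make them seem to respond less often? It would if many responses fell between those two values. But our smallest response is 0.5 unit, nearly seven times the higher threshold and 25 times the fluctuation. A mutant baseline would have to reach 10 units before that response was missed.

Next we check headroom, since a high baseline could push the reporter towards saturation. A typical mutant cell goes from 1.5 to between 2.0 and 2.5, comfortably within the linear range of 4, so nothing is compressed. The rise is also prompt against a nearly flat baseline, so it should pass the significance and slope tests in both lines.

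Now we turn to the unchanged cells. Could noise get them counted? The thresholds are 2.5 times the fluctuation in wild type and 3.75 times in mutants, which makes a chance crossing a little easier in wild type. However, a cell must also pass the other two tests, and only 20% of cells are available to be misclassified. Even a 5% error rate among them would add just one percentage point, and the medium controls will show that rate.

We should therefore measure about 80% responders in both lines, with few in the medium controls. Mutants will show smaller percentage rises, about 33–67% against 50–100%, but the responder fractions should match.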